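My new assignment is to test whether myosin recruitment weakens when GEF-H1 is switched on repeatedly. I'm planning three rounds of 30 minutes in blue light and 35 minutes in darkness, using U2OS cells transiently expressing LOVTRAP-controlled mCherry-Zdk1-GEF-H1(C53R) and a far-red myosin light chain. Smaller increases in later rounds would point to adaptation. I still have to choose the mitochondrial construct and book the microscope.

Three rounds of light won't necessarily be three rounds of stimulation. A cell that never puts its GEF-H1 back gets one long dose, and its shrinking myosin increments would look just like adaptation.

For the construct, NTOM20-CCL-moxBFP-CCL-LOV2 is my starting point, although I can't say how much better it is. Plain TOM20-LOV2 is prone to aggregates and poor recapture, if only by informal experience. Even with the moxBFP version, I should expect about half the cells to fail after one long exposure. I don't know how many will last three, so I'll check every cycle.

That means taking epifluorescence images of mCherry throughout and measuring a spot away from the nucleus and thick mitochondria. After each round, the spot must dim toward its starting value while the mitochondrial pattern comes back. Then I can see whether myosin falls with it and responds less to a comparable new release.

I'll book time for at least twice the cells I need, compare rounds only across confirmed resets, and list the exclusions by round.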